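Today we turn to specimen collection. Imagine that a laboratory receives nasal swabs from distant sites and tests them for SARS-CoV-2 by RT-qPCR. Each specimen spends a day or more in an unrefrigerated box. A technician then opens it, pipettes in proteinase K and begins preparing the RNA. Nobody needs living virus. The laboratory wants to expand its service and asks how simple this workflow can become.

Think about what happens inside that box. The nose supplies RNases along with virus, and tomorrow's protease cannot repair RNA that was cut today. So we put the enzyme in the tube before anyone is swabbed.

You might expect a dilute, unbuffered enzyme to spoil, but proteinase K stays active in water well enough to allow about two weeks on the shelf. Dispense 1 mL per tube, at 0.4 mg/mL in nuclease-free water. A swab placed in it can wait three days at room temperature, probably because the RNases get digested.

Notice that the cap can now stay on for heating, which takes half an hour at 37°C and another half hour at 75°C. Then you purify the RNA. Until that heating is validated on your equipment, assume the specimen is still infectious.

These storage times rest on limited evidence, and we do not know how much sensitivity, if any, is gained. Check spiked nasal fluid under your harshest shipping conditions, followed by paired patient swabs. Culture and antigen testing need a separate specimen.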